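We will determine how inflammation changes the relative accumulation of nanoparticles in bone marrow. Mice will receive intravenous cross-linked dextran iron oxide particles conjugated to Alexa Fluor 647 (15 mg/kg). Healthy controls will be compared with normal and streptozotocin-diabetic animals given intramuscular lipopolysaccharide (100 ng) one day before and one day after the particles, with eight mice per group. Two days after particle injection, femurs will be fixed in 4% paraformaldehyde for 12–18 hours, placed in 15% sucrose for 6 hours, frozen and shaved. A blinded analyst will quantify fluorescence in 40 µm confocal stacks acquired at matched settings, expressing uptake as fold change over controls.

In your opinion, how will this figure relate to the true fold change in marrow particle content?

The measured fold change should be a reasonable estimate of the true one, with the right direction and approximately the right size.

The main question is whether the fluorescence still represents the particles after two days. Alexa Fluor 647 is a stable dye, covalently attached to a coat that is cross-linked to resist breakdown. Its fluorescence is largely insensitive to lysosomal acidity and survives paraformaldehyde fixation well. Some processing of the particles may have begun, but any fractional loss shared by the groups cancels in the ratio. To distort the result, inflammation or diabetes would have to change dye loss substantially within 48 hours, and there is little reason to expect that from a small intramuscular dose of lipopolysaccharide or from high blood glucose.

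Quenching is similar. It depends mostly on the spacing of dyes on each particle and their distance from the iron core, which are the same in every mouse given the preparation. Packing into lysosomes may add a little, but that happens in controls too.

Autofluorescence adds to the signal, so it pulls a ratio towards one. However, marrow background is low in the far red, and 15 mg/kg is a substantial dose for a tissue rich in phagocytes, so labelled cells should stand well above it. As a rough illustration, background equal to a tenth of the control particle signal would turn a true doubling into 1.9-fold, or a true halving into 0.55. Those shifts are probably smaller than the variation between mice.

With identical processing, equal stack depth, matched settings and blinded analysis, the figure can be read as the approximate relative particle content of the marrow in each group.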